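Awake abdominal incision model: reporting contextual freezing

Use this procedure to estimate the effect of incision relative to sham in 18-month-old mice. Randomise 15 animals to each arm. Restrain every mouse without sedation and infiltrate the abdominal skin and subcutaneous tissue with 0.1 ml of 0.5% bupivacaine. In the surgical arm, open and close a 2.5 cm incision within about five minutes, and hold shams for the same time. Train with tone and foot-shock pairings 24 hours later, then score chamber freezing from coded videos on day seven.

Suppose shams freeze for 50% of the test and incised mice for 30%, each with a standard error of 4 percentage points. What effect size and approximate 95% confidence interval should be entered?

Let's put the arithmetic up first. Incised minus sham is 30 minus 50, or −20 percentage points. The groups are independent, so we combine their standard errors as the square root of 16 plus 16, which is about 5.7. With 28 degrees of freedom we multiply by 2.05, giving a margin of about 11.6 points.

Now, could absorbed bupivacaine be impairing these old mice? We are giving 0.5 mg, roughly 15 mg/kg for a mouse of 30 to 35 g, which is a generous dose, so some systemic exposure is credible. But shams get the same dose, and any shared effect drops out of the difference. To explain 20 points, the incision would have to change exposure enough to leave a substantial deficit in one arm only. With uptake from the same infiltrated tissue, and training a day later when the drug should have largely cleared, that is unlikely.

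We might also ask whether the wound changes freezing through movement alone. By day seven it should be well into healing, and lingering soreness would more probably make a mouse keep still, which would raise its freezing score and narrow the gap. Discomfort during training could affect learning, but that is one of the consequences of incision that we set out to estimate.

So we enter an effect of −20 percentage points in contextual freezing for incision relative to sham, with an approximate 95% confidence interval of −32 to −8 points. If a standardised effect is also wanted, each group's standard deviation is 4 times the square root of 15, about 15.5, giving a Cohen's d of about −1.3.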